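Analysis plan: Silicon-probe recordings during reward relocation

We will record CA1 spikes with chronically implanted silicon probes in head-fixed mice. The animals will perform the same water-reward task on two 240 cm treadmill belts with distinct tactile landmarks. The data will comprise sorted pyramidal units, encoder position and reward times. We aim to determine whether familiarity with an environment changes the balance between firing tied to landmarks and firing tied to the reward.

The primary contrast will be the first belt versus the second after equal experience. Contrasting only trained and new belts would change novelty and order together. Whatever the recording instrument, a second environment can produce predominantly goal-referenced fields that outlast its novelty.

We will test for that bias without presuming it. Evidence is limited to a few animals on tactile belts, and findings vary across labs for unidentified reasons. In virtual reality, the increase can be modest and spatial coding can endure.

1. We will counterbalance belt order, train with a fixed reward, and count every lap.
2. We will obtain the baseline before any second-belt exposure, because a later return may not reproduce it.
3. We will test the second belt on introduction and once its lap total matches the first. The two trained conditions will never be merged.
4. Controls will stay on their first belt and follow the same test schedule. If numbers permit, separate cohorts will make every test an animal's first reward move.
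5. Each test will comprise about 100 laps before and 100 after a 120 cm reward move. Only units with reliable fields in both blocks will be classified.
6. From the change in peak position Δ, we will compute d = min(|Δ|, 240 − |Δ|). The tolerance w will be the point where a fixed-reward shift histogram drops to chance. Units are space-referenced at d ≤ w, goal-referenced at d ≥ 120 − w, and intermediate otherwise.
7. We will report all three fractions per mouse, as intermediates may approach half. Random remapping predicts 2w/240 in each referenced class.
8. As a threshold-free check, we will correlate population vectors across blocks in belt and reward coordinates. We will also plot whether goal-referenced fields cluster after the reward or span the belt.

Movement back toward baseline after matched training will support novelty. A sustained bias exceeding any change in controls will support history, without establishing permanence or extension to other tasks or freely moving animals.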